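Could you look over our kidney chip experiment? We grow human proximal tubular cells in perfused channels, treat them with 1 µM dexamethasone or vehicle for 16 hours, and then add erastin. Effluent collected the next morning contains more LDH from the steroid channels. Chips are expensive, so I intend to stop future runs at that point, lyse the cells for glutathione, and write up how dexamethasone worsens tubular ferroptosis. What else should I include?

Most importantly, keep the chips running until the vehicle channels are extensively damaged. They may overtake the steroid channels within hours of your planned stop. Glutathione loss favors early death, whereas receptor-driven ferritin production and a smaller labile iron pool appear to protect later. That picture comes from one cell line, so your chips need their own time course.

Collect all effluent in four-hour fractions. Multiply each fraction's background-corrected LDH activity per milliliter by its volume, sum up to each time, and divide by total LDH from lysed sister chips with the same pretreatment. One minus this value estimates survival. Within each run, divide steroid survival by vehicle survival at every collection. Fit a repeated-measures model with a treatment-by-time term, and report reversal only if the ratio moves from clearly under 1 to clearly over it.

Reserve early and late chips, including steroid-only ones, for viability staining, ferritin heavy chain, and labile iron as well as glutathione. Check C11-BODIPY oxidation and rescue with ferrostatin-1 and deoxygenation-free perfusion of deferoxamine. If protection emerges, knock down the receptor and ferritin separately before assigning a cause.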